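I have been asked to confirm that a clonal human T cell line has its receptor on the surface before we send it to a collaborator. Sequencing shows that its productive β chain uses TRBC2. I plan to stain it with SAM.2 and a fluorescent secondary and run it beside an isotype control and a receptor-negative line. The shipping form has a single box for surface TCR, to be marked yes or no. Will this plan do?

Nearly every healthy αβ T cell carries either TRBC1 or TRBC2, which is why staining both in a mixed sample exposes missed cells as double negatives. That matters when counting, since indirect SAM.2 scores fewer healthy T cells as TRBC2+ than JX1.1 does, and normalizing to single positives doesn't remove the bias. Results differ between labs, so for a usage measurement I would validate our reagent in a dual stain on several healthy donors.

But my line is clonal, its chain is known from sequence, and the form asks only yes or no. SAM.2 does bind known TRBC2+ lines, although more dimly. Whether that comes from weaker binding or from staining conditions is unsettled, and neither would change the meaning of a clear shift over the controls. I have no proportion to underestimate.

So the ordinary procedure is enough.

1. I'll harvest the line and the receptor-negative cells, leaving both unpermeabilized so that the signal comes from the surface.
2. I'll stain each with SAM.2 or the matched isotype control under our usual conditions, wash, and add the same secondary to every tube. I'll include a viability dye.
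3. I'll acquire all tubes at the same settings and gate live, single cells.
4. I'll overlay the histograms. To check the reagent in my own hands, I want the line clearly shifted from its isotype control while the receptor-negative cells stay at background.
5. I'll save the overlay with the clone name and staining format. I won't present the brightness as receptor density, or the percentage past a gate as the share of cells with receptor.

An absent or ambiguous shift would need a closer look before I wrote no, since this stain can be dim. A clear shift needs nothing further. I'll use the SAM.2 we have and mark yes if I see one.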